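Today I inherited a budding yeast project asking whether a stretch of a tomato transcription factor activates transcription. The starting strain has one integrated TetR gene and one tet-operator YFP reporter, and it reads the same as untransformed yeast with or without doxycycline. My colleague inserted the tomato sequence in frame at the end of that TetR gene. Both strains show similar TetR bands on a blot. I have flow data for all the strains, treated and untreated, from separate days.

Most people would subtract the doxycycline reading from the untreated reading and credit the difference to the tomato sequence. Before doing that, I should ask what else the drug takes away. It pulls TetR off the operators along with its passenger, so the subtraction misleads wherever TetR can drive the reporter unaided, as it can in Plasmodium berghei.

Here the starting strain settles the matter. It makes a similar amount of TetR from the same locus, carries the same single reporter, and is no brighter than plain yeast even when TetR is free to bind. There is no detectable TetR signal for me to misassign, so the ordinary subtraction is right and I have nothing more to build.

I will gate all samples alike, calculate untreated minus treated mean YFP for each day, and test that difference across days. I will also note whether treated cells reach background, since leftover YFP would make the difference an underestimate. If the drop is reproducible, I will write that the tomato sequence activates transcription in yeast.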